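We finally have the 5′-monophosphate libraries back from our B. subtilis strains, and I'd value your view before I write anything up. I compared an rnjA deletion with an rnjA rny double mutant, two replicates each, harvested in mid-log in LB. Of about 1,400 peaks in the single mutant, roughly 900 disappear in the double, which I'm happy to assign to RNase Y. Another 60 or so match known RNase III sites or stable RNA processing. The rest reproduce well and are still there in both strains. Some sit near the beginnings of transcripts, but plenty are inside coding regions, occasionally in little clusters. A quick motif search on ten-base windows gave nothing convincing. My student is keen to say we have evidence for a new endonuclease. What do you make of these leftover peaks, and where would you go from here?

I wouldn't claim a new endonuclease yet. You have roughly 440 ends that form without RNase Y or J1, and they are probably a mixture of known activities.

Those near transcript beginnings are most likely primary ends converted to monophosphates by RppH or a similar activity, then preserved because J1 is missing. Overlay them on mapped transcription starts, including internal promoters, which could explain some coding-region peaks too. Comparing libraries with and without RppH pretreatment would identify starts missing from the annotation.

For the truly internal peaks, I'd first check EndoA (MazF). It leaves unligatable 5′ hydroxyls, but in rnjA mutants an unidentified activity can remove two nucleotides and expose a monophosphate. Peaks then lie 2 nt downstream of the cut, with further trimming giving clusters. Search directly for UACAU, cut after the first U, starting about 3 to 8 nt upstream of each peak. Kinase treatment before ligation should recover the original ends.

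Also consider RNase J2, which is still present and has endonuclease activity, uncatalogued RNase III sites, and Rae1, which cuts in a translation-dependent manner. Clusters could also reflect imprecise cutting. Some peaks may be library artefacts, since ligation bias and mispriming reproduce very well.

Before doing more bench work, remove the starts, inspect each cluster's spacing before collapsing it to one site, and check for proper adapter junctions and duplicate reads. Then fold 100 to 200 nt around each site, looking for paired cuts with the two-nucleotide 3′ overhang typical of RNase III, and check reading frame and codon bias. A blank ten-base motif search says little, because many of these enzymes recognise structure or ribosomes, and trimming displaces motifs.

Next, validate five to ten strong sites by primer extension and northern blot. Finding adjoining upstream 3′ ends, most easily in a 3′ exonuclease mutant, would be good evidence of cleavage. Dephosphorylate first to capture EndoA products, and allow a gap for trimming. Test those sites after removing ndoA (EndoA), rnjB, rae1 or rnc. Depletion may be easier in such a sick background, and rnc deletion generally needs a strain lacking the prophage toxins. Sites surviving all that would justify an enzyme hunt, ending with cleavage by purified protein.

For now, I'd write "RNase Y-independent 5′ ends". Likewise, call the 900 "RNase Y-dependent", after checking that their transcripts are still expressed in the double mutant, since reduced expression also makes peaks vanish.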